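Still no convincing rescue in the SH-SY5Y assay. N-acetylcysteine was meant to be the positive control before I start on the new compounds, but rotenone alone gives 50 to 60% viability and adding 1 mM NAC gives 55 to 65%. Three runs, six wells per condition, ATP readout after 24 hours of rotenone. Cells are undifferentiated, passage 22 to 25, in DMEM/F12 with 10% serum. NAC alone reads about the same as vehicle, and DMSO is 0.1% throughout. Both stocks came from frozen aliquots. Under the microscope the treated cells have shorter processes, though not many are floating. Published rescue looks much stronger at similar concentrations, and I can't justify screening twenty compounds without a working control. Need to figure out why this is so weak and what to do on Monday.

My best bet is that I'm measuring something NAC can't rescue. Rotenone blocks complex I and slows proliferation, both of which lower ATP per well without killing cells. Shorter processes with few floaters fit that, so 55% ATP may not mean 45% dead.

The possibilities, likeliest first:

- There is little oxidative death to prevent. I need a direct death readout, and probably a longer exposure.
- NAC is too low or too late. I'll try up to 5 mM, added two hours before rotenone and left in, and check the papers' timing, serum and readout.
- The NAC has oxidized in storage. I'll make a fresh 100 mM stock in water, adjust it to pH 7.4 with NaOH and filter it.

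On Monday I'll seed three matched plates at about 15,000 cells per well for treatment on Tuesday. Each gets vehicle, my current rotenone dose and threefold higher, crossed with 0, 1 and 5 mM fresh NAC plus 1 mM old stock, in triplicate. I'll also include 100 and 300 µM hydrogen peroxide with and without 5 mM NAC, remembering that pyruvate in the medium blunts peroxide. One plate is for ATP at 24 hours, and the others are for Hoechst and propidium iodide at 24 and 48 hours, stained without washing so I keep the dead cells.

If ATP falls with few dead cells, the endpoint is the problem, and ATP per nucleus will separate energy depletion from slower growth. If fresh NAC beats old, it's the stock, and if only 5 mM works, it's the dose. If both insults kill but only peroxide is rescued, NAC is the wrong control for rotenone here.

If there's still little death at 48 hours, I'll drop to 1 to 2% serum. If NAC still fails, I'll screen antioxidant candidates against peroxide, or try Z-VAD-FMK as a control for rotenone-induced apoptosis. The twenty compounds can wait until a rescue repeats in three runs.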